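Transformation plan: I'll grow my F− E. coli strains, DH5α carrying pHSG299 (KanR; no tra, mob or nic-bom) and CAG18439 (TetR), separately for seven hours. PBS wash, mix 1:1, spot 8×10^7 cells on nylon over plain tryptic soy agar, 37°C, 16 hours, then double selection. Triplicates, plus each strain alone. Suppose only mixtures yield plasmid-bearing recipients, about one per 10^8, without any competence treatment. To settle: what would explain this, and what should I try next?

Mutation is a poor explanation, because neither strain alone gives colonies and the selected recipients contain the plasmid. Conventional conjugation has no machinery to work with, since both strains are F− and pHSG299 has neither transfer genes nor an origin of transfer.

That leaves uptake of released DNA as the simplest route. Over 16 hours, some donors in a crowded spot will lyse and release a high-copy plasmid directly beside recipients. Does the lack of competence treatment rule this out? It would rule out efficient transformation, but one event per 10^8 recipients needs only very rare uptake, and local DNA concentrations will be high. Carriage in vesicles or an unrecognised phage would differ in one testable respect: the DNA would be protected from nuclease.

The counts will be small. If a spot grows to roughly 10^9 recipients, it will yield only about ten colonies, so I should plate whole suspensions and pool enough spots to expect around a hundred colonies per untreated replicate.

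For the test, I'll put DNase I at about 100 µg/mL, with magnesium and calcium, in both the cell suspension and the agar. Controls will get the same salts with heat-inactivated enzyme. I'll keep DNase in the harvesting buffer for the treated spots, count recipients on tetracycline alone, and confirm that plasmid added to a spare treated spot is degraded. Alongside this, I'll spot recipients with purified pHSG299 to see whether naked DNA is sufficient without living donors.

My working explanation is low-frequency spontaneous transformation by donor-released plasmid within the mixed colony, and the next experiment is the same co-culture with and without DNase I. A large fall in transfer with unchanged recipient counts would support that explanation, while unchanged transfer despite active enzyme would point to a protected route.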